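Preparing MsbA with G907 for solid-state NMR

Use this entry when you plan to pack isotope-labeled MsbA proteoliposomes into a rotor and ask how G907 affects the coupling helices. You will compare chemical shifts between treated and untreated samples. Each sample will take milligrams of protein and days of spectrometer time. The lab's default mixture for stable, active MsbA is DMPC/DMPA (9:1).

Make these samples in POPE/POPG (4:1), and fix the G907 dose by ATPase titration before using labeled protein. A tenfold molar excess inhibits MsbA in this native-like mixture, whereas the default lipids require about 300-fold for substantial inhibition. With the default lipids and a modest dose, you risk spending days recording mostly uninhibited protein.

1. Reconstitute unlabeled MsbA in each mixture at a 75:1 molar lipid-to-protein ratio. Using the NMR ratio makes the pilot relevant to the final sample.

2. Incubate portions of each with solvent or a 10-, 100- or 300-fold excess of G907 for one hour at room temperature, then assay ATPase activity under identical conditions. This leaves lipid composition as the only difference between the series.

3. Compare each series with its own solvent control. A response at a much lower dose in POPE/POPG confirms the choice. A low-dose response in both permits the default lipids. If neither responds, stop and check the compound and assay.

4. Reconstitute the labeled protein at 75:1 in the chosen lipids and divide it in two. In POPE/POPG, start by treating one half with a tenfold excess for an hour at room temperature, raising the dose if the titration calls for it.

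5. Give the other half solvent alone, and never substitute a reference recorded in different lipids. The lysine fingerprints look similar in the two mixtures, but one nitrogen shift in coupling helix 1 differs slightly and could be mistaken for an effect of G907.

6. If the project requires DMPC/DMPA, go up to a 300-fold excess and check for compound aggregation and bilayer disruption. Whether so large a load causes either is unsettled.

7. Assay a little of each half, because unchanged spectra are hard to interpret without evidence of inhibition. Pack the rotors once the treated half is clearly less active than its reference.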